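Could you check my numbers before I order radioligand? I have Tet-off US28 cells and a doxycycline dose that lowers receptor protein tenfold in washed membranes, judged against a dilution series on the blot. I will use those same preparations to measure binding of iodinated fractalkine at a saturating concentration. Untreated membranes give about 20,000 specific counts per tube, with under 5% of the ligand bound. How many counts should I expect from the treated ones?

Expect about 2,000 specific counts for the same amount of membrane protein.

Scaling by protein goes wrong with US28 when you are predicting a downstream response, such as constitutive inositol phosphate production. A little receptor seems to drive that pathway close to its ceiling, so much of the response survives a deep knockdown. You are measuring binding at saturation, however, where each available receptor contributes its own site and there is no downstream step to fill up. Simple proportion applies, giving 20,000 × 0.1.

Set up triplicate tubes of treated and untreated membranes, with matching tubes containing excess unlabeled fractalkine. Incubate, filter, and count as you normally do. Subtract nonspecific from total binding for each preparation, and divide the treated value by the untreated one. The ratio should be near 0.1, within the precision of your blot.

If 2,000 counts would be hard to distinguish from your nonspecific binding, add replicates and order enough ligand to cover them. Your single doxycycline dose is sufficient for this question.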